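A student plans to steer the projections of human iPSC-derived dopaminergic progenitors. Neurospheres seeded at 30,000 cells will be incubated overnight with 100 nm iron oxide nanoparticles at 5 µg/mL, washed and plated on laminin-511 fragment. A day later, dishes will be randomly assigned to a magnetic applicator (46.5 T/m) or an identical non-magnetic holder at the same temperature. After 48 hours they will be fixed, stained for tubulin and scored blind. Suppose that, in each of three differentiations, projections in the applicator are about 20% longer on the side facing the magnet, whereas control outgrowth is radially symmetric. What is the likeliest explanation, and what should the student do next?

Let's ask what the stain actually shows us: where tubulin-containing projections lie after 48 hours. If the magnet did nothing, we would expect symmetric halos in both holders. Instead we have a bias towards it in three differentiations, with temperature and handling matched.

Could the particles be killing progenitors, leaving us measuring damaged spheres? An overnight exposure at 5 µg/mL is a low dose for iron oxide, and the spheres still extend projections. More decisively, both groups received the same loading. Damage would have to be one-sided and aligned with the magnet to produce this result, so general toxicity doesn't explain it.

Could we be seeing displaced cells instead of longer projections? The spheres had a day to attach to laminin before exposure, and the force on a loaded cell at 46.5 T/m is probably around piconewtons or less, far too little to drag an adherent sphere. Some biased migration is possible, but measuring from soma to tip would separate it from extension. Weak, sustained tension can plausibly bias the growth of a projection that is already extending.

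Our likeliest explanation is therefore the intended one: the gradient pulls on internalized particles and favours outgrowth towards the magnet. The student should next put particle-free spheres in the applicator, where we expect symmetry, and reposition the magnet to confirm that the bias follows it. After that, it makes sense to vary loading or gradient, confirm with tyrosine hydroxylase staining that the responding projections are dopaminergic, and test steering in tissue.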